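Can a rinse remove more than intended? Adherent 293T producer cells are often washed to withdraw a drug that represses production, yet washing tends to reduce their multi-day yield. Loosened cells are probably part of the reason. Changing the liquid above a weakly attached layer can change the layer too.

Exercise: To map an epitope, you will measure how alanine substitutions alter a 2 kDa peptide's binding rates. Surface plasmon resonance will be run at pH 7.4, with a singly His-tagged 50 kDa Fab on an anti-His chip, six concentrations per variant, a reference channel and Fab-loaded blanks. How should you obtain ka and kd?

Solution: The measurement depends on one reversible anchor, and material that slips its anchor lowers the signal just as reduced activity would. Read Fab for cells and injection for rinse. Escaping Fab could inflate kd and make an unimportant residue seem essential.

Here, however, the extra loss is apparently triggered by antigen binding. You cannot omit that as you could a rinse, and blanks cannot reproduce it. Inspect the subtracted curves for concentration-dependent downturns or negative tails, excluding reference binding. If they appear, use separate fits instead of a global 1:1 model. Trim association before the downturn, fit exponentials, and take ka from the slope of observed rate against concentration. Obtain kd from an exponential decay with an unconstrained offset.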